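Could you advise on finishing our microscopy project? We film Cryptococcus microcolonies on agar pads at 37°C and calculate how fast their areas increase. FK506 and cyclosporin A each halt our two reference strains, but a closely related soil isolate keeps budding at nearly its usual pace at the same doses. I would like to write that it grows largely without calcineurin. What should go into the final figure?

Add deletion mutants before making that claim, and expect them to fare worse than your treated cells. Each drug must accumulate and bind its own partner protein, and both can fall short in this isolate while halting your references. Film two independent catalytic-subunit deletions per background beside their untreated parents at 24°C and 37°C, and calculate dependence from those pairs. Include triplicate shaken liquid curves lasting up to 96 hours. Even if the soil isolate's mutants keep budding on agar, they could be as impaired as the reference mutants in liquid.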